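Reading quickly, I would have called every CD4-positive lymphocyte in rat spleen a T cell. But most rat marginal zone B cells carry CD4, unlike those of mice. Removal by CD4 should therefore discard them selectively, while overall B-cell purity looks fine. A marker is only known to be exclusive where someone has looked.

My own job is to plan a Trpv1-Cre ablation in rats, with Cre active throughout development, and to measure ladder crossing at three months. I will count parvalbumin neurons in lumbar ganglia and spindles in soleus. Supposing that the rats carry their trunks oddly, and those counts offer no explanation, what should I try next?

I too am letting one gene define what gets removed, across stages I haven't surveyed. Any other cells that use it could go as well, and I would blame nociceptors for their absence. My lumbar total, like B-cell purity, could conceal a missing subset.

In mice, embryonic Trpv1 expression marks proprioceptors that supply back muscles and contact the median motor column. Because proprioceptors differ molecularly by target, healthy legs cannot establish sparing. For rats this is only a suspicion, and CD4 shows how species can differ.

I'll cross the driver to a reporter and measure the labelled fraction of proprioceptors at thoracic and lumbar levels. Then I'll compare ablated rats with littermates for thoracic parvalbumin/Runx3 neurons, innervated erector spinae spindles, and VGLUT1 boutons on median versus lateral column motor neurons.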